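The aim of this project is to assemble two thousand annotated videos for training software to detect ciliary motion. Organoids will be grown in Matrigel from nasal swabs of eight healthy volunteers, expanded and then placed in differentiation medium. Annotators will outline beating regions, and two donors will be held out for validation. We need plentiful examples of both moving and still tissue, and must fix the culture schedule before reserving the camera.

The supply of positive examples will be assessed before bulk filming. Most nasal organoids stay solid while expanding, and persistently solid ones have almost no visible motile cilia. A schedule copied from lung cultures could thus yield a library of nearly all negatives.

For each donor, one passage will be expanded for ten days and divided. Arm A will go directly into PneumaCult-ALI plus 10 µM DAPT. Arm B will receive that medium for 6–10 days, after four days in Advanced DMEM/F-12 whose only additives are 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Media will be replaced every two days.

Arm B's schedule yields densely beating organoids, though arm A could prove just as productive. Because findings conflict across laboratories, our own counts will govern the choice. Annotators blind to arm will classify every organoid in a few wells as hollow or solid, and beating or still, 10 and 14 days after expansion stops. Production will use arm B if its beating fraction is clearly greater, and arm A otherwise.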